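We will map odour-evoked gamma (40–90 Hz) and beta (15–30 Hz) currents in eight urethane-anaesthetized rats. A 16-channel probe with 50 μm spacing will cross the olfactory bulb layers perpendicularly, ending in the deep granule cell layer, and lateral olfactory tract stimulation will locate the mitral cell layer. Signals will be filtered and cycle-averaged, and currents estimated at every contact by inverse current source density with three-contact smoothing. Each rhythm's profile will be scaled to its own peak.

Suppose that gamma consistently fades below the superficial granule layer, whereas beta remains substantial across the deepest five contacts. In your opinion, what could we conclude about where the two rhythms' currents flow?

I'll follow the signal from the membrane outward. Current enters cells, chiefly the radially aligned granule cells, and leaves elsewhere along them. Overlapping inward and outward currents cancel, so the probe sees only the net result. A deep source or sink could therefore be passive return current from synapses higher up.

The voltage then reaches the contacts, along with fields from farther away, and the inverse calculation must assume what lies beyond the probe. Could that manufacture deep beta? I would distrust the last contact and, after smoothing, its neighbour. But five contacts span 200 μm, and the inner ones have measured voltages on both sides. Boundary error, including that from a distant beta field, should be strongest at the tip. It would have to remain large several contacts inward to explain this pattern, which seems unlikely. An ordinary second spatial difference at those inner contacts, which cancels a uniform distant field, offers an easy confirmation.

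Filtering and cycle-averaging leave behind activity that isn't locked to the reference cycle. Deep gamma could vanish that way, but it would need to lose phase consistency over a few hundred micrometres along the same radial cells. A fixed phase lag would survive averaging. I doubt that this explains the fading, although independent, incoherent gamma would go unseen.

Last, smoothing blurs boundaries over roughly 100–150 μm, and scaling discards absolute amplitude. Both leave a broad difference in shape intact, though each depth is now expressed relative to that rhythm's own peak.

I would conclude that the rhythms have different laminar distributions: net, cycle-locked gamma currents are concentrated in the superficial granule layer and above, whereas beta currents extend substantially into the deep granule layer. That fits partly different circuits, without establishing which synapses drive them, which rhythm carries more absolute current, or where beta ends beyond the probe.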